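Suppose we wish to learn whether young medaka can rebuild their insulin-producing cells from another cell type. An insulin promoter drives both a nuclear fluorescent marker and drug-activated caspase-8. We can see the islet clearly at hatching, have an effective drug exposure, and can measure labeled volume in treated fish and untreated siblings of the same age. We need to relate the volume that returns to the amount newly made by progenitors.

Let M be the volume of cells susceptible during exposure, and U that of immature cells which activate the promoter only afterward. Even perfect killing leaves a fraction U/(M + U). Brightness reports on M, and dose acts on M, so neither addresses U.

If the remnant grows at rate r, labeled volume at time t, once it has matured and debris has cleared, is approximately V(t) = U exp(rt) + P(t), where P is the progenitor contribution. Three doublings turn a twentieth of the original tissue into two fifths. A late measurement therefore cannot isolate P unless U is nearly zero.

U should shrink as developmental proliferation subsides. Hence, give untreated fish 48-hour EdU pulses at successive ages, locate the decline, and pilot ablations before and after it. Calculate treated volume divided by control volume every two days through day 8 after washout. Choose the start that leaves almost no labeled nuclei, particularly EdU-positive ones, on days 2–4.

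This escape model is inferred from zebrafish acinar cells and needs testing in medaka. Identifying the source of P requires permanent lineage tracing.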